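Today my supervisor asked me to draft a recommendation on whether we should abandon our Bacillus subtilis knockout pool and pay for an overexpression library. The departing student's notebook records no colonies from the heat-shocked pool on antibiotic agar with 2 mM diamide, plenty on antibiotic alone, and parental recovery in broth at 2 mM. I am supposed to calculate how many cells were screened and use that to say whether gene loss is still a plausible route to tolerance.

I can calculate cells screened as resistant CFU/mL × mL per plate × number of plates, although siblings make that an upper bound on independent insertions. But the total matters only if a tolerant mutant could have grown on those plates, and I doubt it could.

Recovery in broth probably reflects many cells consuming a shared supply of diamide. On agar, diffusion replaces whatever a lone cell removes. For a pool like ours, selection may work near 200 µM and already fail completely at twice that. Blank plates at 2 mM would then be expected even with useful mutants present.

I will recommend postponing the purchase for a few days. Keeping the student's heat shock, antibiotic and inoculum, I will test newly poured plates at 0, 50, 100, 200, 300 and 400 µM. The exact window is uncertain for our strain, and going too low brings satellites, so I will look for clean, discrete colonies at 40 hours. Then I will rescreen at that dose and test the picks against the parent in liquid. Those results can support a decision about the library.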